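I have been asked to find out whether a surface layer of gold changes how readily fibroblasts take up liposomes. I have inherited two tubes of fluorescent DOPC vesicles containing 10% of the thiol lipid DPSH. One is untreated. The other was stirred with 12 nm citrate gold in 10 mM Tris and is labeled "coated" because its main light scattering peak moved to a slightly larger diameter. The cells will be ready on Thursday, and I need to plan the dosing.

A peak position like this comes from software fitting a size distribution to the scattering from everything in the tube. Free gold can push the fitted vesicle peak upward by around 15 nm with nothing attached. That is plausible here, because DPSH's phosphate makes the membrane negative, and in low salt it repels citrate gold before Au–S bonds can form. I could end up dosing both groups with bare vesicles, so the material comes first.

1. I will reopen the scattering files. A separate gold peak, a lowered Z-average and polydispersity approaching 0.3 would indicate a simple mixture.
2. I will measure the untreated vesicles' zeta potential in Tris. If it is negative, I must make them positive before they meet gold.
3. I can do that by extruding DOPC, DOTAP and DPSH at about 65:25:10 by mass, keeping the dye. After confirming the charge, I would stir 100 µL at 3 mg/mL into 220 µL of colloid (roughly 1 mM gold atoms) for two hours at room temperature.
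4. Since DOTAP itself affects uptake, I may need the original lipids. In that case I will titrate vesicles at 9 mg/mL with 1 M HCl until they read positive, possibly near pH 2. They go into unacidified gold at the same volume ratio, 50 µL every three minutes. I will stir for two hours, dialyze overnight against cold Tris and check the pH.
5. These amounts are starting points, so I will find the highest loading that stays dispersed.
6. Against bare vesicles and gold alone, I want a Z-average gain of roughly 15–45 nm, no extra peaks and polydispersity around 0.2 or less.

Even that will not prove complete coverage, and any covalent claim needs a thiol-free control. Once attachment is convincing, I can dose the cells, using identically treated gold-free vesicles for comparison.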